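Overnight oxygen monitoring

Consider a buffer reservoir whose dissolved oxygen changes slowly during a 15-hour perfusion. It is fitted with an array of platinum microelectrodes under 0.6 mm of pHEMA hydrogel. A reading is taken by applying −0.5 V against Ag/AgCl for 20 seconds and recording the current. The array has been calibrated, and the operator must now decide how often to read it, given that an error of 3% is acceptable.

Set the interval by limiting the total pulse count. Merely waiting for oxygen to diffuse back is insufficient, because pulsing can itself enlarge the current, mimicking rising oxygen. Expect a daily gain near two-thirds with 2-minute readings, but only a few percent with hourly ones.

The minimum interval is kT/E, where k is percentage gain per pulse, T is duration and E is percentage tolerance. Here, 0.1 × 900 / 3 gives 30 minutes, and hourly readings leave more margin. Because k = 0.1 is tentative, confirm it in protein-free buffer at constant oxygen.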